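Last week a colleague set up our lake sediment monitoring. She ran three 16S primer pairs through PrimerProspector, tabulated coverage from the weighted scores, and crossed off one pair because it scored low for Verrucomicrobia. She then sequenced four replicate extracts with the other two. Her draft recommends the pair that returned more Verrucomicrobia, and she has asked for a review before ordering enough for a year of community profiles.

Restore the third pair, and judge all three against group-specific qPCR on those four extracts, looking for too many reads as well as too few. The draft assumes that Verrucomicrobia can only be lost. Yet a group's share rises whenever it amplifies better than the sample average, which can happen despite poor database coverage. The discarded pair might even overstate this phylum, and so might the favoured one.

Sequence the missing pair using the monitoring protocol. Quantify Verrucomicrobia, the dominant groups and total bacteria against plasmid standards. Express each group as a fraction of total copies, then divide its read fraction by that figure. Flag departures from one, either way, that exceed the replicate spread. An apparent shortage may simply reflect another group's inflation.

Add coverage based on unweighted mismatch counts beside the existing table, since it may resemble the sequencing more closely. That possibility rests on little evidence, and mismatches near the 3′ end can still cause real losses. If the decision hangs on a disagreement with qPCR, which is also primer dependent, test a mock community.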